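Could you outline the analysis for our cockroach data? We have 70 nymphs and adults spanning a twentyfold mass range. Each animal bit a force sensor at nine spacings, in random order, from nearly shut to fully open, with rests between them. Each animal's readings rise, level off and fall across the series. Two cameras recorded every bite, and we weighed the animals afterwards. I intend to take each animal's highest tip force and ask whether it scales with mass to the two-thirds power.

A hasty analysis that applied a standard gape correction to these maxima would inflate forces that are already at their peak, and could tilt the exponent.

Opening angle causes trouble when animals bite at only one or two spacings and their peaks must be inferred. The best angle can change with size, so you would then need to estimate it by size class. Your nine spacings bracket every individual's peak, wherever it lies. Your intended analysis is therefore right.

1. Use the two camera views to locate the joint axis, contact point and mandible tip for each bite.

2. Divide each reading by the cosine of the angle between the bite direction and the sensor axis, because the sensor registers only the component along that axis.

3. Multiply by the contact out-lever divided by the tip out-lever, measuring both perpendicular to the joint axis. This gives tip force, so animals that bite nearer the joint do not appear stronger. If the sensor's response varies with contact position, correct that too.

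4. Take each animal's highest tip force. Select it after the conversion, since contact position may differ between spacings.

5. Fit log(peak force) = a + b × log(mass), using one point per animal. The nine bites are not independent animals.

6. Inspect the residuals against mass for curvature and unequal scatter.

7. Report b with its confidence interval, and compare that interval with two-thirds. If it includes two-thirds, your data are compatible with that expectation, with a precision shown by its width.

You do not need muscle reconstructions or a fitted force-angle model for this question. State in your methods that each individual's peak was measured directly across gapes.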